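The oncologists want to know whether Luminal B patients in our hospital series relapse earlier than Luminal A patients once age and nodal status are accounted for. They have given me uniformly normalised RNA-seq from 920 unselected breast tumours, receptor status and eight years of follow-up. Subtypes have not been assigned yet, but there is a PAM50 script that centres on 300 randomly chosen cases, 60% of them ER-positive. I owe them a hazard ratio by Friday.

My hazard ratio depends on who lands in each group. Many tumours sit almost midway between centroids, so another seed would relabel roughly 5%, despite the large subset.

I will treat the script's calls as preliminary. For each gene, I will compute mean log2 expression per subtype across all 920 tumours, then average those means equally, dropping Normal-like if sparse. Subtracting that from the original log2 values and reclassifying should leave about 1% varying. Then I will fit the survival model, repeating everything from ten seeds to see whether labels and estimate hold.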